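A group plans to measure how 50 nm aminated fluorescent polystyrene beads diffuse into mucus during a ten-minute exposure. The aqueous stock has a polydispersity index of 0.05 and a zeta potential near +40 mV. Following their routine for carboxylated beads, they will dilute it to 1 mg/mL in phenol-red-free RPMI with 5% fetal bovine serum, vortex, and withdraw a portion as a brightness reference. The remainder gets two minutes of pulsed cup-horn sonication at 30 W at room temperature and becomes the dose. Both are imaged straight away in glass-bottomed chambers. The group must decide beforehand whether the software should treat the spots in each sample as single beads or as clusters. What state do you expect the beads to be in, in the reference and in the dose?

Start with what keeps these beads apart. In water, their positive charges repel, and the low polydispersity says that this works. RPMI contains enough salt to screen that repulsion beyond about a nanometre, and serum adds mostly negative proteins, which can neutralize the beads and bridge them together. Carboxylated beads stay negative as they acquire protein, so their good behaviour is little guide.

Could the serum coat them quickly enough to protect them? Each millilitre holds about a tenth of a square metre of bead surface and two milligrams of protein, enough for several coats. That amounts to roughly a thousand protein molecules per bead, so a bead should meet many proteins before it meets a neighbour. Its zeta potential may fall close to zero, but a coat can hinder sticking through its bulk alone. Losing charge does not establish that the beads clump within minutes, particularly when they start out so well separated.

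We must also ask whether the borrowed routine could do damage of its own, since it was chosen for another surface chemistry. General principles do not settle this. What has been found experimentally for such beads is that vortexing into serum medium tends to leave them largely separate, whereas sonicating them can produce a broad mixture of aggregates. This is an empirical point with a fairly thin basis and no established explanation.

I would tell the software to expect mostly single beads in the fresh reference and clusters in the dose, and I would advise the group to vortex only if they want the diffusion of individual beads. Small clusters look like single dots under a light microscope, so verify the difference once by dynamic light scattering on each portion. I am reasonably confident of the direction, but cannot predict the cluster sizes.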